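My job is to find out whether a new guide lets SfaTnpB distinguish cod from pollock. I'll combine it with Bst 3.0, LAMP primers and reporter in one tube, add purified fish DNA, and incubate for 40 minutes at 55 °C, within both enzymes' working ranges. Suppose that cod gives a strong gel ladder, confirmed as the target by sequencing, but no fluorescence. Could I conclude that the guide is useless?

The obvious objection is that LAMP ladders can be spurious, but sequencing would have answered that. What bothers me is blaming one component when two linked stages share conditions. Each working separately doesn't establish that they work together. And if the last stage magnifies small inputs, plentiful intermediate is no sign that the conditions suit the whole.

The ladder would vouch only for the polymerase. SfaTnpB is active at 55 °C by itself, yet the complete assay goes dark at 54–65 °C even with a good guide. Inactivation by heat is plausible, as is inhibition by excess amplicon, and my result wouldn't separate them. Good and bad guides would look identical, so I could conclude nothing about mine.

A fair test has to reach below both the nuclease's limit and the usual LAMP temperatures, because repeated reporter cleavage needs less amplicon than I can see on agarose. I'll run about 1,000 cod target copies and matched blanks from 54 down to 42 °C in 2 °C steps. A fluorescent tube with an empty lane will count as a success if its blank stays dark.

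I'll also feed the nuclease heat-inactivated amplicon with and without primers and polymerase. If they depress cleavage, I'll drop primers to a third and the other LAMP reagents to about 70%. Only at the best temperature for that mix, probably 46–48 °C, will I compare cod with pollock and judge the guide.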